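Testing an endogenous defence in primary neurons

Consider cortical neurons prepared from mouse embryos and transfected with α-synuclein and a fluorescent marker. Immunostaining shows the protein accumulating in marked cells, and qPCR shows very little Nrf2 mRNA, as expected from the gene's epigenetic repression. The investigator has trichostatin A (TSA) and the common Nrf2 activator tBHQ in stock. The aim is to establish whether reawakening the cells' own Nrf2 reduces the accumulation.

The outcome depends chiefly on the activator. TSA followed by 10 µM tBHQ can induce Nrf2 target genes while leaving α-synuclein essentially unaltered, inviting the wrong conclusion about the pathway. At about this concentration tBHQ starts to induce Jun independently of Nrf2 and to kill neurons. Since oxidative stress favours aggregation, the drug may undo its own benefit. This mechanism is unproven, and the evidence is too limited to exclude a small effect of tBHQ.

Select the compound before committing the transfected cultures.

1. Plate astrocytes and astrocyte-free neurons separately. Treat both for 8 hours with vehicle, CDDO-TFEA at 5, 50 or 250 nM, or tBHQ at 1, 10 or 50 µM.

2. Quantify Srxn1 mRNA in the astrocytes. They serve as the activation assay because neurons with repressed Nrf2 will not respond.

3. Quantify Jun mRNA in the neurons, and assess viability in parallel wells at 24–48 hours.

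4. Compare doses giving the same Srxn1 response, and retain an effective one with no Jun increase or cell loss. Generally, 250 nM CDDO-TFEA meets this standard while equalling 50 µM tBHQ in activation. As with any electrophile, its margin needs confirming in the cells at hand.

5. Treat the experimental neurons with 1 µM TSA for 8 hours and the retained activator for a further 24. Check that TSA increases Nrf2 mRNA and that the pair induces Hmox1 and Nqo1.

6. Measure α-synuclein in marked cells. A decrease should require both drugs and be absent from Nrf2-knockout neurons.

7. Repeat in fibril-seeded cultures. With CDDO-TFEA, expect aggregate staining to drop by around half, with less phospho-Ser129 and Triton-insoluble protein and preservation of the soluble and synaptic pools.

These expectations apply to short treatments of embryonic cortical cultures. Dopaminergic neurons and whole animals must be tested in their own right.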